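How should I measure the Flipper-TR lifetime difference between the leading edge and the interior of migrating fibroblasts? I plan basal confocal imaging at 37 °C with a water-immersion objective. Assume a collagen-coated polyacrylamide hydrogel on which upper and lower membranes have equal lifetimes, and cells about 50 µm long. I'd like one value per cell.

An edge region collects light from two surfaces that the microscope can't separate, and signal borrowed from a neighbour can masquerade as a local change. For that to shift a lifetime, however, the neighbour must have a different one.

On glass it does. Free membrane reads about 0.25 ns above adhered membrane, probably creating the 1–2 µm rim that appears even without protrusion. There you would measure the long inward decline beyond the rim. On your gel the two surfaces read alike, which agrees with what is seen on hydrogels, so mixing them adds no offset.

Go ahead with an ordinary subtraction. Identify the leading edge from its motion, draw one band along it and another about 10–12 µm inward, and collect enough photons for a stable fit in each. Keep the geometry constant between cells, and report edge minus interior in nanoseconds.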